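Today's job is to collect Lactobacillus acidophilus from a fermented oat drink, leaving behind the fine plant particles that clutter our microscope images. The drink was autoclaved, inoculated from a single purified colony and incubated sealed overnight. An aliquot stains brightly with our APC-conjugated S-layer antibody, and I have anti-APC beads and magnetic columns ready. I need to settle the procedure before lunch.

A sterile drink inoculated from one purified colony holds only one species. That decides how much preparation I need.

In a mixed community, I would worry about other bacteria adhering to the target and being captured with it despite a specific antibody. There I would use 0.25% trypsin-EDTA for 15 minutes at 37 °C, between bead binding and the column, to free them. This bottle has no other species to free, so I'll do the ordinary separation.

I'll let the coarse solids settle, label the suspended cells for 15 minutes at room temperature, and wash at 13,000 × g for 5 minutes. Next I'll add 10 µL of beads to the cells in 100 µL of our usual binding buffer and give them 15 minutes at 4 °C. After another wash, they go onto a conditioned column in the magnet. Three rinses follow, then elution off the magnet in 500 µL. I'll hold on to the flow-through until a slide shows that I have plenty of stained rods and acceptably little oat debris.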